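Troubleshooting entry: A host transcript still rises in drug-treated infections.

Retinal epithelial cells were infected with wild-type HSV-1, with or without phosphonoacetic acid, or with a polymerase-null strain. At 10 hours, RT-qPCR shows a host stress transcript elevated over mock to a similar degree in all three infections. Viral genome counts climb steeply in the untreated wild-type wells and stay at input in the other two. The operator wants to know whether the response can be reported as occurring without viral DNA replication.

Likely explanation: The response does not require replication, and the ordinary reading is correct.

Polymerase blocks become hard to interpret when they abolish a response. Both drugs and polymerase deletion leave fewer templates and therefore much less viral RNA, so a lost response might reflect low expression. That outcome calls for a nonreplicating virus that still transcribes abundantly, such as an ICP4 mutant, together with spike-in measurements of viral RNA. Here the transcript rose while genomes stayed at input. Whatever viral expression remained was enough, so the extra mutants and sequencing are unnecessary for this question.

Action: Finish the routine checks and report the result.

1. Confirm that the genome counts came from the same infections as the RNA, and that input was defined by a sample taken before replication began. The rise in untreated wild type shows that the assay can detect amplification.

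2. Compare each infection with its matching mock, using drug-treated uninfected cells for the inhibitor arm.

3. Check the no-template and no-reverse-transcriptase controls. Use a reference that stays steady in these samples, since HSV-1 depletes many housekeeping mRNAs. An rRNA is a reasonable candidate.

4. Subtract the reference Ct from the target Ct for each sample, then subtract the corresponding mock difference to obtain ΔΔCt. With amplification efficiencies near 100%, fold induction is 2^(−ΔΔCt).

5. Plot induction beside genome counts, showing the individual biological replicates.

Report that induction of this transcript does not require viral genome replication in these cells at 10 hours. That statement leaves open whether entry or viral gene expression is the trigger, and whether replication affects the response at other times.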